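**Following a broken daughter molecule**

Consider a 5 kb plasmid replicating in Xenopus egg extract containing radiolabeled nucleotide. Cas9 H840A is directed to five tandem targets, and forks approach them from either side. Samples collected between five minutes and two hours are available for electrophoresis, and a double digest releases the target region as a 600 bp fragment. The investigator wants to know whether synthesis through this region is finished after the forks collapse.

The customary approach is to maximize collapse with several targets and then look for recovery of the fragment, but the array can suppress that very recovery. Expect five targets to collapse forks on roughly four-fifths of plasmids while leaving completion undetectable. Persistent Cas9 binding is the suspected cause. Broken molecules can still become large products, so loss of the linear band does not establish completion.

The decisive step is therefore to choose another substrate. When any nick will serve, alternate six tet operators with five Nb.BsmI sites on one strand, repeating every 23 bp. Nick in vitro and gel-purify the circles. Prebind Tet repressor for an hour and add it to the replication extract, where it inhibits religation without stopping forks. Collapse should be nearly complete. Omitting repressor provides the no-collapse control.

When Cas9 is required, keep one target and check that the guide spares the loading control. Add the complex for the last ten minutes of licensing, include a nuclease-dead control, and plan about six replicates.

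Both substrates are analyzed alike.

1. Measure linear (L) and circular (C) monomers in early undigested samples. The collapsed fraction is f = 2L/(L + C), although rapid repair lowers this estimate. If the linear band is obscured, use f = 2(1 − C/C₀), where C₀ is the control's maximum circular signal.
2. Purify two-hour products with phenol–chloroform, since spin columns lose the largest ones.
3. Digest and quantify the spanning fragment. Include slightly shorter bands, because repair often deletes repeats.
4. Normalize to a control fragment and to the no-collapse reaction.
5. Test for signal above 1 − f/2, adjusted for replication efficiency. With 40% collapse, 80% of control signal requires no repair at all.

If Cas9 samples remain at baseline, run repressor-protected nicks as a positive control. Intermediate target numbers, wider spacing, other variants and cells remain untested. Expect completion only where forks converge, and do not take it as evidence of accuracy.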